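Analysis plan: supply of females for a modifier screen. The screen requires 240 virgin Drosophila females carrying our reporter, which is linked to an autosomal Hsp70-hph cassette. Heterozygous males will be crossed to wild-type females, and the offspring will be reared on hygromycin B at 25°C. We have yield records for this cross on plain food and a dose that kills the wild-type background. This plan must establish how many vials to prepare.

The vial count depends on carrier survival, which we will measure first. Taking a quarter of the plain-food yield assumes that carriers are protected, but uninduced Hsp70-hph may let them die alongside their siblings. Evidence for this is limited to one cassette at one site.

We will test the cross and wild type over a dose series including vehicle, heated and unheated, with four vials per condition. Heated vials will stand three-quarters submerged in a 37°C bath for 30 minutes on days 1, 3, 5 and 7 after setup. Adults will be counted through day 21.

Relative survival, R, is the drug yield divided by the vehicle yield under the same heat treatment. We will choose the lowest dose that kills all wild type while keeping R near 0.5, and verify survivors by PCR. Carrier survival, S, is then 2R, capped at one.

With Y as the heated vehicle yield per vial, we need 240 ÷ (Y × 0.25 × S) vials, plus spares for missed virgins and infertile crosses. Production vials will receive the same heat schedule.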